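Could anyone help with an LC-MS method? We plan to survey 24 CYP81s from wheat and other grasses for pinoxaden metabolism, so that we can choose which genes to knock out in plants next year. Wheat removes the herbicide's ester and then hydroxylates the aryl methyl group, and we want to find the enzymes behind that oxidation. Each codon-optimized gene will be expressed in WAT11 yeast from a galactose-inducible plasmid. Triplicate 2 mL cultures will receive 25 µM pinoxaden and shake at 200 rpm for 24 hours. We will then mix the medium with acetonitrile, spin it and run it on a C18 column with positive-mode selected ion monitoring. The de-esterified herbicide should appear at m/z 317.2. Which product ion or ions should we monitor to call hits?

Hydroxylation adds one oxygen, so the obvious product is 317.2 + 16.0 = 333.2. Monitoring only that ion would work if the alcohol accumulates, and we should ask whether it will in yeast.

Wheat can cap the new hydroxyl with glucose. Yeast is unlikely to do that efficiently, so we needn't chase the glucoside, but we are leaving a free primary benzylic alcohol with living cells for 24 hours. Yeast alcohol and aldehyde dehydrogenases, or the CYP81 itself, could oxidize it further. The aldehyde would appear at 333.2 − 2.0 = 331.2 and the carboxylic acid at 331.2 + 16.0 = 347.2. The aldehyde would probably be transient, whereas the acid could accumulate. We therefore risk seeing little 333.2 from our best enzyme and choosing the wrong knockout, and selected ion monitoring would leave no record of what we missed.

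Could yeast also fail to remove the ester? Pinoxaden hydrolyzes fairly readily and yeast has esterases, so some conversion is likely, and our 317.2 channel will reveal whether the substrate formed. Electron supply is a small concern because WAT11 provides a plant P450 reductase. Sampling the medium is reasonable for these small, fairly polar products, and even the acid retains the nitrogen-containing core that allows positive-mode detection, although equal peak areas need not mean equal amounts.

We should monitor 333.2, 331.2 and 347.2 alongside 317.2, and call a hit when any product rises reproducibly above an identically treated empty-vector culture. We can be fairly confident that this covers the pathway, with 333.2 the likeliest signal, but how much will continue to the acid is uncertain. Before choosing knockouts, we should confirm the hits by retention time and fragmentation against standards or treated wheat extract, since hydroxylation on an ethyl group would also give 333.2.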